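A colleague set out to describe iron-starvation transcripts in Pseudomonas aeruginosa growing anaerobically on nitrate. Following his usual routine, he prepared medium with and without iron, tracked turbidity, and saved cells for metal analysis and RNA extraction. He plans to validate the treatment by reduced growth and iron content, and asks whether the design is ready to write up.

Neither measure demonstrates a starvation response. On nitrate, cells denied iron nearly stop growing while PrrF and pvdS barely move. Calprotectin, which binds Fe(II), lets them grow and strongly induces both. He should repeat the experiment in metal-replete medium containing 5 µM Fe(II) and 1 mM calcium, comparing 10 µM calprotectin with buffer after about 8 hours. Because labs report mixed outcomes, he should verify that viable counts and PrrF rise together. The protein binds other metals too, so some changes may not reflect iron.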